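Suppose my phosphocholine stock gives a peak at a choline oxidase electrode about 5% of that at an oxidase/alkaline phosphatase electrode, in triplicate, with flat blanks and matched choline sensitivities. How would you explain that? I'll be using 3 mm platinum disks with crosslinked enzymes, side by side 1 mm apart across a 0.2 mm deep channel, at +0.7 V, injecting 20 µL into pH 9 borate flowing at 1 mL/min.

With the disks only 1 mm apart, the detail to check is whether peroxide made at the two-enzyme electrode could reach its neighbour and be counted as choline. Because they sit side by side, it would have to diffuse across the flow before being swept away.

Assuming a channel roughly 10 mm wide, 1 mL/min through a depth of 0.2 mm gives a mean velocity of about 8 mm/s, so liquid passes a disk in roughly 0.4 seconds. With a diffusion coefficient near 1.5 × 10⁻⁵ cm²/s, peroxide spreads only about 35 µm in that time. Even allowing for slower liquid near the wall, that is far short of the gap, so cross-talk cannot account for a 5% peak.

The best explanation is a little free choline in your phosphocholine stock, left from manufacture or formed by hydrolysis. Choline oxidase needs the free hydroxyl group, so the single-enzyme electrode sees only that choline, while its neighbour also sees the choline released by alkaline phosphatase, which works well at pH 9.

With matched choline sensitivities, the ratio corresponds to about 5% free choline if the phosphatase converts its substrate efficiently, and less if conversion is partial. Read the actual concentration from the single-enzyme electrode's choline calibration, correct your phosphocholine standards for it, and use the difference between the two peaks as the phosphocholine signal.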